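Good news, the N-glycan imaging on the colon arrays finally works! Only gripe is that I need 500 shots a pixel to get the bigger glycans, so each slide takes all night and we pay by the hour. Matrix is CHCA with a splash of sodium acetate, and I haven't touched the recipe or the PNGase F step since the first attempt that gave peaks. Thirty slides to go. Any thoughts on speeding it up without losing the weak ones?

An untuned preparation probably has signal to spare, so I'd spend one spare slide aiming for 150 to 200 shots. First try 100, 200 and 300 on fresh areas, judging your five weakest important glycans. If you report core averages, fewer shots may already suffice.

1. Trim the acquisition. Outline only the cores and use the highest repetition rate that holds signal. Going from 50 to 70 µm halves the pixels, provided you needn't resolve crypts.
2. Tune for the larger ions. Shift transmission or delayed extraction toward m/z 2,000 to 3,000, then recheck laser energy.
3. Measure that splash. Compare 0, 0.5, 1 and 2 mM sodium acetate in 7 mg/mL CHCA (50% acetonitrile, 0.1% TFA), since excess salt spoils crystallization. If matrix clusters dominate, try a light overspray of 5 mM monobasic ammonium phosphate.
4. Check the digestion. Typical conditions are 0.1 µg/µL PNGase F for two hours at 37 °C in a prewarmed, fully humid chamber. If doubling the enzyme helps, release is limiting.

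If the weak ones are sialylated, amidation can stabilize them, though it adds bench time and shifts their masses. Otherwise, fall back on 500 shots with coarser pixels.

Fix the method before starting the thirty, and include a common control tissue, since slides already run may not compare directly.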